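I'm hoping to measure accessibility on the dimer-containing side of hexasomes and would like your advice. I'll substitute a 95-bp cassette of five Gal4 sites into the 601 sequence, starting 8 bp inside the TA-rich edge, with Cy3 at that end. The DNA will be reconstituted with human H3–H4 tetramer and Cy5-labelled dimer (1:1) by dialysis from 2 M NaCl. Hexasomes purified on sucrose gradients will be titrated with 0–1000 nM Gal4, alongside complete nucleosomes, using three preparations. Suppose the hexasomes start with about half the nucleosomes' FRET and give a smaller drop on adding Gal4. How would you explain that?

The 601 sequence orients hexasomes because its TA-rich half preferentially binds the lone dimer. Your cassette replaces roughly positions 8–102, removing most of that half and the dyad, so I wouldn't expect the orientation or positioning to survive. A sucrose gradient won't separate the two orientations.

Complete nucleosomes have a labelled dimer near Cy3 either way. Hexasomes with their dimer on the far side would give little FRET and little response to Gal4. A mixture could therefore explain both the halved signal and the smaller drop, without any change in accessibility.

I'd rebuild with a single Gal4 site near the edge, then confirm position and orientation by exonuclease III mapping before interpreting titrations.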